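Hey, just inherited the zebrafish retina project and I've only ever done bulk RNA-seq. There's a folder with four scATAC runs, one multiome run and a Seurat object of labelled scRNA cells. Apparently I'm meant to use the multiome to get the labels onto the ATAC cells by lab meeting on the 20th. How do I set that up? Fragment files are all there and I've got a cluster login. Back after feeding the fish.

You want Seurat's bridge integration. The multiome measures RNA and ATAC in the same nuclei, so it translates between your labelled cells and the ATAC runs.

1. Install Seurat and Signac, open the bridge integration vignette, and request about 64 GB of memory.
2. Confirm that everything shares a genome build (probably GRCz11), chromosome naming and gene names. Replace the vignette's human annotation with your zebrafish GTF.
3. Filter each ATAC dataset, starting with over 1,000 fragments and TSS enrichment above 2. Remove doublets with scDblFinder.
4. Run GeneActivity (gene body plus 2 kb upstream) identically on the multiome and all four runs, since features must match. The vignette uses peaks, but pooling by gene can give better labels, probably because the counts are less sparse. Each fragment file needs its .tbi index.
5. Normalize the multiome RNA like the reference, then run RunTFIDF and RunSVD with gene activity as the ATAC assay. Use dimensions 2 to 30, as the first usually tracks depth.
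6. Run PrepareBridgeReference, FindBridgeTransferAnchors and MapQuery. Projection needs a reference UMAP made with return.model = TRUE.
7. Check prediction scores and coverage at rho (rods), gnat2 (cones), rlbp1a (Müller glia) and vsx1 (bipolar cells).

Get one run working before submitting the rest. Peaks could still do better in retina, so if labels and markers disagree, count against the multiome peaks with FeatureMatrix and compare. If the multiome is poor or misses cell types, skip the bridge and use GeneActivity with FindTransferAnchors and TransferData instead. For the 20th, a UMAP of broad cell classes and a few marker tracks is plenty.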